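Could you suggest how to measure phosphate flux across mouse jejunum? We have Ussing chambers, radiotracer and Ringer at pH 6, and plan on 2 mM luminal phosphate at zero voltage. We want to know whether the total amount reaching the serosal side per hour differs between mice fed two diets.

Most people would worry first about calcium phosphate precipitating, but your pH of 6 limits that.

A subtler matter is that two routes feed one reading. Whenever such a sum is assigned to a single source, that source looks too large. X-ray scattering can overcount metal bound to peptide aggregates in this way, probably by including accumulated salt. In mouse jejunum at 2 mM, even a scarce, saturated carrier can supply much of the flux, so anyone calling it paracellular must first reverse the gradient and see whether the directions match.

You, however, are asking for the sum. Phosphate carried through the cells belongs in your answer, however large its share. Add tracer to the luminal bath, start with a phosphate-free serosal bath, and sample that at regular intervals. Convert the steady slope to flux using specific activity and tissue area, and compare the diets on total absorptive flux.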